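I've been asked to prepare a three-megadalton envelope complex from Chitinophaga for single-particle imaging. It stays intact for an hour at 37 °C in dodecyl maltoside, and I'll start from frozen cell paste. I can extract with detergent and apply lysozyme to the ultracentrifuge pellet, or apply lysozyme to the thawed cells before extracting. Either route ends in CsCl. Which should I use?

Warming the extracted complex is the first thing anyone would query, but a short digest is well within its hour of stability.

What matters more is that one route treats material that is still packaged. Whatever stays packaged tends to be missed, much as microbes probably stay trapped in coarsely ground kidney stones and never show up in culture. My packaging is the outer membrane, which I can't trust thawing to open fully. Peptidoglycan that escapes lysozyme probably holds OmpA-like proteins in big assemblies, and I could waste microscope time on a sample consisting mostly of those.

So I'll extract first with 1% detergent, clarify, and spin at 140,000 × g. The resuspended pellet gets 0.5 mg/mL lysozyme and 5 mM EDTA in detergent buffer for 15 minutes at 37 °C. Another spin should separate my complex from the liberated proteins before the gradient. The support for this order is thin, so I'll take some paste through the other route and compare bands.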